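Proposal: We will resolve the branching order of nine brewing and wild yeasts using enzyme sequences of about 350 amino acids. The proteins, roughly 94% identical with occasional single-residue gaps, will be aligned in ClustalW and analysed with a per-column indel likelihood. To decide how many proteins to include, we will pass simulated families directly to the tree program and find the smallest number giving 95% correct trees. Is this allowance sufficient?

Review: The rehearsal omits an estimation step that the real analysis must go through. A power calculation made with perfect intermediate results credits a method with information it may never receive, especially if the method depends heavily on their details.

The simulator supplies true homologies. ClustalW may instead squeeze unrelated residues into shared columns, which the indel model can explain only through fictitious events. The calculation is therefore likely to recommend too few proteins, and may favour the wrong method as well.

For DNA on small trees, 94% identity is no safeguard: ClustalW can turn a clear topological lead for indel modelling into a slight lag behind gaps as missing, even while a lead in branch score persists. Whether proteins behave likewise is not established, so the applicants should test it before fixing their number.

They should degap each simulated family and realign it with the production settings, tuning the simulation until realigned identity and gap content match the yeast data. Both gap treatments should be run on true and realigned families and scored on topology, with intervals from bootstrapping over simulated trees. The method, and the number of proteins needed for 95% success, should both come from the realigned results.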